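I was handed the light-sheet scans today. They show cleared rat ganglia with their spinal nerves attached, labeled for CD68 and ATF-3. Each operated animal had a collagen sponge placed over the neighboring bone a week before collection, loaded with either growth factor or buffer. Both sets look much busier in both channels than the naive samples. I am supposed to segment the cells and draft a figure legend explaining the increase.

My instinct is to write "surgical injury," but ATF-3 can't justify that. An operation without a sponge can produce just as much ATF-3 and fewer macrophages. Even with only buffer in it, collagen can recruit them to nerves and ganglia it probably never reaches. I'll request identically operated, sponge-free rats and subtract their macrophage density from the buffer group's in each tissue. With so little evidence across materials, I need our own estimate. Meanwhile, my legend will call the soaked sponge a likely contributor that these scans cannot disentangle from surgery.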